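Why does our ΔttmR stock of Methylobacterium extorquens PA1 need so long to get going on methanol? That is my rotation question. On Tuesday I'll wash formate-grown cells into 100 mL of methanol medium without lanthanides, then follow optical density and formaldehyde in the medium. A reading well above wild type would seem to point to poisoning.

That reading won't settle it. This mutant reaches several times the wild-type level outside while its internal formaldehyde and viability remain normal. I need to examine the cells themselves.

Throughout the lag, I'll plate both strains for colony counts and pellet 5 mL of each. I'll bead-beat the pellets in a known volume, assay with Purpald, and multiply the lysate concentration by that volume over total cell volume. I'll argue for poisoning only if the internal pool exceeds wild type's while counts fall. If both stay normal, I'll turn to other explanations.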